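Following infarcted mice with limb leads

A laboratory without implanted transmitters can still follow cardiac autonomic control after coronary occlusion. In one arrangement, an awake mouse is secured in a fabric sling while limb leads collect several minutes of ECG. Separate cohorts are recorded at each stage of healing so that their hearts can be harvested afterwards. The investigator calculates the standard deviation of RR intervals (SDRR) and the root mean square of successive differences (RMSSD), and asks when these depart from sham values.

Select a strain that shows ample variability in the sling itself, beginning with a C57BL/6 × 129 F1 hybrid such as B6129SF1/J. The customary C57BL/6 mouse has a fast, very regular heartbeat when restrained, probably through sympathetic predominance, and even a large infarct may barely alter either index. Hybrids start approximately three to four times higher and decline by about 60–80%. Since both backgrounds finish at similar values, the starting point determines the signal.

Begin with a pilot in both sexes, aged three to six months. After the intended acclimatisation, record ten minutes from hybrids and a few C57BL/6 mice, and confirm a severalfold separation. Next, record before and ten minutes after intraperitoneal atropine at 0.5 mg/kg with propranolol at 1 mg/kg. The separation should vanish if it is autonomic. Merely halving RMSSD proves little, because that occurs in both backgrounds.

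Calculate cohort sizes from the pilot's spread, then allow for about half the infarcted hybrids dying. Purchase 2.5 males or two females per required survivor, revising these figures with experience. Pure 129 mice are a poor substitute because, although highly variable, they are prone to ventricular rupture.

Compare infarcted and sham cohorts at 3, 7, 14 and 28 days. On the first postoperative day, surgery and buprenorphine confound the trace. An unchanged heart rate later on does not imply normal autonomic tone, since intrinsic slowing of the infarcted heart may conceal sympathetic acceleration.

The evidence for this choice is narrow, and laboratories disagree, which makes the local pilot essential. Its extension to purchased hybrids and sham controls is an extrapolation, so power for a smaller decline. Neither habituation nor telemetry is an assured remedy for C57BL/6, and investigations of remodelling or arrhythmia may favour other strains.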